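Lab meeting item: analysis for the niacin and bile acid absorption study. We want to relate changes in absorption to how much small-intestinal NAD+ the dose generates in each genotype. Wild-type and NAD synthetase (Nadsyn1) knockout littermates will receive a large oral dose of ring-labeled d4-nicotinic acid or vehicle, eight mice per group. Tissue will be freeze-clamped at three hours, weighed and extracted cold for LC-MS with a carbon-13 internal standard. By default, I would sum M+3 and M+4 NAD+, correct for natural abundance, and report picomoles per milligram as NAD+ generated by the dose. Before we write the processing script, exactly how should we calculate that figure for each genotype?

The figure is meant to explain a change in absorption between dosed and vehicle mice, so it should measure the NAD+ present because of the dose. The default calculation can be tested against that requirement.

Nicotinic acid reaches NAD+ through NAD synthetase with four ring deuteriums, and redox cycling can remove the one at carbon 4. Summing M+3 and M+4 therefore captures the labeled product appropriately. Freeze-clamping and cold extraction limit degradation, while the internal standard corrects for recovery and ion suppression, provided its mass is distinct. The labeled deamidated precursor should accumulate in knockouts, but it is one dalton heavier than the corresponding NAD+ and separable chromatographically.

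The remaining difficulty is turnover. Intestinal NAD+ is consumed and rebuilt substantially within three hours, so labeled molecules can replace unlabeled ones without enlarging the pool. Suppose, for illustration, that vehicle tissue contains 500 picomoles per milligram, and dosed tissue contains 300 labeled plus 250 unlabeled. The default reports 300, although the dose has added only 50. Subtracting the vehicle's labeled signal does nothing to fix this, since it is essentially zero. Nor will the error cancel between genotypes, because knockouts lack the direct labeling route, and any change in their unlabeled pool would be missed.

For each mouse, the script should therefore correct for natural abundance, sum M+0 through M+4, convert to picomoles against the internal standard and divide by tissue mass. Within each genotype, it should then subtract the vehicle mean from the dosed mean. A genotype-by-treatment model supplies confidence intervals for both differences and tests whether they differ, and absorption can be analyzed with the same contrasts.

Using label alone carries a serious risk of counting replacement as gain, especially in wild type. The figure to report is total NAD+ in dosed mice minus total NAD+ in vehicle mice of the same genotype, with M+3 plus M+4 shown separately as label incorporation.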